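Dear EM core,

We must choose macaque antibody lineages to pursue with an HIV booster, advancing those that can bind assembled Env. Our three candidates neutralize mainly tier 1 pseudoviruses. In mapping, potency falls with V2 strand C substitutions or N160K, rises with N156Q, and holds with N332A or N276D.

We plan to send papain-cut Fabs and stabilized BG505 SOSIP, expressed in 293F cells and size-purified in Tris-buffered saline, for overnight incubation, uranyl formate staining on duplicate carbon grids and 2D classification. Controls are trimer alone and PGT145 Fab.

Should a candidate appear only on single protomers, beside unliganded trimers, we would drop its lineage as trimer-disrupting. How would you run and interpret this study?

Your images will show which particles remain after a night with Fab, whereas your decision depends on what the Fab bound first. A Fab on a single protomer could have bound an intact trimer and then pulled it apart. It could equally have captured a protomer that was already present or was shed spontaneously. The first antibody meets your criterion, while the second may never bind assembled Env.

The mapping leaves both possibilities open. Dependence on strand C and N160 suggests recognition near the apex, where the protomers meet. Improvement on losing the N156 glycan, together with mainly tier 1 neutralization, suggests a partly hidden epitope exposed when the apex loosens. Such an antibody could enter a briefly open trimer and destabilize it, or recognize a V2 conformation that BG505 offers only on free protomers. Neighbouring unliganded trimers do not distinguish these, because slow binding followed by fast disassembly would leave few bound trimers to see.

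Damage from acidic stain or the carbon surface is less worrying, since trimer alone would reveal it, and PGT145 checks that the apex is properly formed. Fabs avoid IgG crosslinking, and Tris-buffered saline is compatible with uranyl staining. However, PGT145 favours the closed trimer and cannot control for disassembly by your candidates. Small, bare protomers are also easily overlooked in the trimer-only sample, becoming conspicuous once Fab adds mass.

Does this trimer give your candidates a fair chance to bind at all? Neutralization suggests that they already engage assembled Env on tier 1 viruses, whose trimers open readily, and an open trimer can keep all three protomers together. Your BG505 comes from a tier 2 virus, retains N156 and is engineered to stay closed. If neighbouring protomers cover the epitope, the Fabs would leave these trimers empty and collect on stray protomers without breaking anything. Earlier sampling or a more sensitive readout would probably repeat that false negative, so the antigen needs to change. The improved potency against N156Q suggests how.

I would run each Fab with an N156Q version of the stabilized trimer alongside the parent, keeping N160, which your candidates need. Image the mutant alone first to confirm intact trimers, since loosening the apex could impair folding. Advance lineages that decorate either trimer. Read protomer-only binding as unresolved, and do not drop a lineage for it, because glycan removal may not suffice in BG505 and another Env background may be needed.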